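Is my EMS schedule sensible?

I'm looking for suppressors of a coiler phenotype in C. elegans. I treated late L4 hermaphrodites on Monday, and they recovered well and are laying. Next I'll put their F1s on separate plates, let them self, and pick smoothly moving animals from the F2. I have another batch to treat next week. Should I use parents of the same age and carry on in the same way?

An EMS lesion may need several cell divisions to become a fixed mutation, so the offspring of worms treated late can be mosaic. That matters when dominant mutants are chosen by their F1 phenotype, because an animal can look suppressed without carrying the change in its germline. For those screens, it is better to treat at about L2.

You are picking in the F2, however. Any induced mutation those worms inherited has already come through an F1 germline, and one confined to an F1's body never reaches your candidate list. Late L4 is the right, standard choice, so keep Monday's batch and treat the next one the same way.

Single the F1s as planned and record which parental plate each came from. An F1 heterozygous for a fully penetrant recessive suppressor should give about a quarter smooth movers. Pick a few from each positive plate in case some are sterile, confirm the phenotype in the F3, and retain one line per F1. Then outcross and begin complementation tests as usual.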